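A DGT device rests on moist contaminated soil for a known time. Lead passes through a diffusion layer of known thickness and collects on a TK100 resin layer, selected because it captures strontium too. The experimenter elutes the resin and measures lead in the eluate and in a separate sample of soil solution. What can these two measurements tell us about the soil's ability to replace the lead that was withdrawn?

The resin holds dissolved lead near zero, so Fick's law gives a flux Dci/Δg, where D is the diffusion coefficient, ci the concentration at the soil interface and Δg the layer thickness. Over area A and time t, the collected mass is M = DAt × mean(ci)/Δg. We recover it from eluate concentration ce, the layer and eluate volumes, and recovery fe as M = ce(Vlayer + Veluate)/fe. Hence cDGT = MΔg/(DAt) = mean(ci), and R = mean(ci)/csolution.

A pure sink can only lower ci, so R cannot exceed 1 and reflects replenishment from the solids.

However, TK100 balances the charge it binds by releasing protons. These can diffuse outward and desorb lead, raising ci while the separately measured csolution stays unchanged. R therefore rises, whether or not it passes 1. Expect roughly three- to tenfold inflation, greatest with weak buffering. This mechanism is inferred, and comparing interface and bulk pH would test it.

Since the added lead depends on the soil, no constant removes it. Calculate native resupply from a matched Chelex deployment, and keep TK100 for strontium and isotope ratios.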